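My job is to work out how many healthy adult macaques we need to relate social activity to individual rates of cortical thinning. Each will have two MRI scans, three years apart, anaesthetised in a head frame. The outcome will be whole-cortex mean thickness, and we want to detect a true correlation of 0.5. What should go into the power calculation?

Head motion would ordinarily top the list, but anaesthesia and the frame largely remove it.

I need a reliability, and it's tempting to assume a high one for anything averaged so widely. But averaging over parts erodes true individual variation as well as error.

If these animals' regions thin at partly independent rates, their global slopes may differ very little. An optimistic reliability would then leave me with too few animals.

In healthy adult humans, both variances shrink comparably, so the mean does about as well as a typical region, or slightly better. For macaques that's only my starting guess. I'll seek slope variance, S, from animals with at least four scans over more than four years, and error variance, E, from separate-day rescans. Human rankings transfer poorly, so I want several colonies. For each, I'll calculate S/(S + E/4.5), multiply 0.5 by its square root, and treat the sample needed for that smaller correlation as a minimum.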